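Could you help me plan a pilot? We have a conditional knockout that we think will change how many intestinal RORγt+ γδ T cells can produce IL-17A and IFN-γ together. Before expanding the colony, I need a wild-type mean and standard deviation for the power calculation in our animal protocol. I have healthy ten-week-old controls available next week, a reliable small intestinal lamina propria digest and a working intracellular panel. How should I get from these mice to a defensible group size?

The usual approach is PMA/ionomycin, perhaps with IL-12 to encourage IFN-γ, and either version would give you a misleading baseline. PMA/ionomycin alone draws almost no IFN-γ from these cells. IL-12 reveals single producers but is worse than IL-23 at eliciting double producers, which are your endpoint. The likely reason is that the cells gain Tbet while keeping their type 3 identity and IL-23 receptor.

I would run the pilot as follows, in complete medium at 37°C, with all concentrations final.

1. Divide each mouse's cells among four wells: IL-23 priming, IL-12 priming, unprimed PMA/ionomycin with monensin, and monensin alone.
2. Give the first well mouse IL-23 at 40 ng/mL and the second IL-12 at 20 ng/mL. Incubate the plate for 3 hours with no transport inhibitor.
3. Add PMA at 50 ng/mL and ionomycin at 750 ng/mL to the first three wells, and monensin (GolgiStop, 1 µL/mL) to all four. Continue for 3.5 hours.
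4. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and stain for RORγt, IL-17A and IFN-γ.
5. Add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by the live RORγt+ γδ T cell count and multiply by 100. Subtract the monensin-only percentage, and do the same for each subset separately.
6. Take the mean and standard deviation of the IL-23 double-producer percentages across mice. Use these, with the smallest difference you care about, in your power calculation.

You should see clear double producers with IL-23 and negligible IFN-γ without priming. If the IL-23 well is also negative, check the cytokine's activity and stain for Tbet. Good IL-17A staining shows only that the cells were activated.

The advantage over IL-12 rests on limited steady-state evidence, which is why I included that well. These doses and times are workable but not proven optima. Name the stimulus in your protocol and keep it identical in the main experiment.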